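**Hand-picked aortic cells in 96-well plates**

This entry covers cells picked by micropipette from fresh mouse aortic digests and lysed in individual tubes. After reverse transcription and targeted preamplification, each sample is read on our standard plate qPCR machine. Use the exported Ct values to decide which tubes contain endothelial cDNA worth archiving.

1. Compare each candidate's Myh11 Ct with picked smooth muscle cells. Aortic endothelium can be uniformly faintly positive, so requiring absence could waste every tube.
2. Keep Cdh5-positive samples with Myh11 undetected or later than the midpoint of the groups' median Cts, because true muscle amplifies early. Confirm a clear gap first, as supporting evidence is limited.
3. Check for endothelial Gpr116 and Eltd1, with little or no muscle Lgr6 and Mrgprf, because Myh11 alone cannot settle identity. Strong signals from both lineages suggest two cells were picked.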